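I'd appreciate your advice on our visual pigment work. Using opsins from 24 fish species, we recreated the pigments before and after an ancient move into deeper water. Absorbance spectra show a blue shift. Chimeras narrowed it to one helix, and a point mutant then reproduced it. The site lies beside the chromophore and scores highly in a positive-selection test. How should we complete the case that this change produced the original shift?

The missing evidence concerns when the residue appeared. Strong tuning residues are plausible targets of repeated evolution, and with 24 species, several later appearances could collapse onto one deep branch. Your spectra, structure and selection score could all look just as convincing in that case.

Put most of your time into gathering opsins. Search eye transcriptomes as well as genomes, taking everything usable, especially early-separating species within each lineage and close relatives outside the clade. Then estimate a new tree and new ancestral pigments.

Check the residue's probability at both nodes and count how often it arises. Be suspicious if it occurs only in disconnected, nested groups. See whether the answer steadies across progressively larger subsamples. If the replacement takes multiple nucleotide changes, look for species with intermediate residues, although that distance alone disproves nothing.

Next, record spectra for the newly listed changes in the new older pigment. Start with those within about 10 Å of the chromophore and retained by most descendants, include combinations, and repeat the strongest in another reconstruction. Credit your original change only if both its position and its effect survive.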